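Dear student,

Someone setting up a binding assay would naturally assume that a soluble peptide stays soluble when given a dye, provided the dye sits away from the binding motif. Yet the labelled peptide can be too insoluble to use. Nobody knows why, and one remedy is to label another peptide that binds the same site.

Chemists hunting for a drug's RNA targets meet a related surprise. They crosslink the drug to whatever it touches, then retrieve it by a capture tag. If that tag is present during binding, unrelated RNAs can swamp the target, probably because the tag or its linker clings to them. Adding it afterwards improves selectivity.

The mechanisms may differ, but in both cases something added for the experimenter's convenience changes the molecule under study. Now consider your plan.

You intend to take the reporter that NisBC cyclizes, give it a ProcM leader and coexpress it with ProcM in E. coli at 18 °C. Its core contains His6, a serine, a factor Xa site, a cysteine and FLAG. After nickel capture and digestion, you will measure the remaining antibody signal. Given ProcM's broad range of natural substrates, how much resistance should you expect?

Your core corresponds to the peptide or drug, and its tags to the dye or capture group. They are present while the enzyme works, and tolerance of natural cores need not extend to them. Since they are genetically encoded, your practical option is substitution, much as in the binding assay.

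The direction comes from knowledge of this enzyme: expect that resistance may stay at background, making active ProcM look dead. FLAG can prevent cyclization by ProcM even though NisBC accepts it, probably owing to its dense negative charge. The more neutral HA can rescue the reaction. Make an HA/His6 version and run it beside yours, each with and without ProcM. Calculate 100 times the digested signal over the mock-digested signal, and proceed with the version that clearly beats its enzyme-free control.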